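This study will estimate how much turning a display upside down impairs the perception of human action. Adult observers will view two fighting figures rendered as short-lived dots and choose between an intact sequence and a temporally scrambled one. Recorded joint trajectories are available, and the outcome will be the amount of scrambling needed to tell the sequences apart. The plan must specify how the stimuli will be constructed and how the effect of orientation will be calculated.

The natural approach is to shift intact limbs against one another in time, because this seems to target configuration, but with these displays it produces no detectable inversion cost, even in observers who otherwise show a clear one. A null result obtained that way would not demonstrate an absence of biological motion processing.

We will instead desynchronize joints within limbs. Upright, observers need only about half as much of this scrambling as of whole-limb shifting. Inversion removes that advantage, so the within-limb threshold roughly doubles.

Each figure will be shown without its head and with three randomly selected limbs, each comprising three joints. To construct a scrambled sequence, we will draw three random time offsets and allocate them, in random order, to the joints of each limb. The essential requirement is that joints belonging to the same limb receive different offsets. Trajectories will keep their spatial positions. Reusing the three values across limbs permits matching to a whole-limb condition, although it is not established as necessary for the cost.

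Sequences will last 1.5 seconds. Nine dots will sample the 18 retained joints, and each dot will move to another joint after 120 milliseconds. The intact alternative will receive no offsets but will otherwise be presented identically. Both alternatives will be upside down on inverted trials.

We will vary the spread of the offsets and estimate, for every observer and orientation, the spread that supports 75 percent correct choices. A higher threshold indicates poorer sensitivity. Each observer's inversion cost will be calculated as the inverted threshold divided by the upright threshold. We expect these ratios to vary between people around an average near two, and we will report their group average under within-limb scrambling as the primary outcome.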